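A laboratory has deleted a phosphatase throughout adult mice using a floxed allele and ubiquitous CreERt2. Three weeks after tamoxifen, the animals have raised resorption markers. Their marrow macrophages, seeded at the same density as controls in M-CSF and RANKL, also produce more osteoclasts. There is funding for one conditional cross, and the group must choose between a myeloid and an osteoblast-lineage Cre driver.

These cultures cannot choose the driver. The macrophages spent three weeks among mutant stroma and systemic signals, which may have primed them or enriched responsive precursors. That exposure can explain the entire increase, even in defined medium.

Before breeding, move the deletion into the dish. Grow macrophages from Cre-positive and Cre-negative floxed littermates never given tamoxifen. Divide each preparation between vehicle and 4-hydroxytamoxifen, initially 300 nM for 72 hours. Verify viability and protein loss, then differentiate at submaximal and standard RANKL, keeping wells with M-CSF alone. Measure TRAP-positive multinucleated cells, secreted TRAP and mineral resorption. For each, calculate:

Intrinsic effect = (treated − vehicle) in Cre-positive cells − (treated − vehicle) in Cre-negative cells.

An effect resembling the original increase favours the myeloid driver. An estimate near zero, with efficient deletion and a confidence interval excluding that increase, favours looking elsewhere. Osteoblast-lineage cells are then reasonable candidates because they supply RANKL. The cross remains necessary, since culture can miss roles in earlier progenitors or roles that need signals found only in the animal.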